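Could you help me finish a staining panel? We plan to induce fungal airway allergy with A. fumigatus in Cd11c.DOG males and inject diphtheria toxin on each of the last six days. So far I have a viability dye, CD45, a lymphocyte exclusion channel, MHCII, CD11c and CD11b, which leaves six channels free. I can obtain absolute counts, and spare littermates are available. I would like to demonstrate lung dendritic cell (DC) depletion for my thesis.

Give three of those channels to XCR1, Mgl2 and CD64, so that you can count cDC1s, Mgl2+ cDC2s and inflammatory DCs individually. With daily dosing in your model, the first two decrease and the third increases. Your present panel pools them, so both total and CD11b+ DC counts would suggest that nothing had been depleted.

Use two more channels for MerTK and Siglec-F, and remove macrophages on that basis while keeping CD64+ DCs in the analysis. The last can go to CD26, which is a workable way to tell cDC2s from the CD26-low inflammatory cells.

Put wild-type littermates through the same fungal challenges and toxin injections. For both groups, tabulate the absolute count and proportion of every subset alongside total DCs.

Your panel will then also reveal alveolar macrophages, which should be lost along with cDC1s. If both persist, check your toxin stock, injections and genotyping. If you see the conventional losses and the CD64+ gain, write that the toxin was effective and put both findings in the thesis.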